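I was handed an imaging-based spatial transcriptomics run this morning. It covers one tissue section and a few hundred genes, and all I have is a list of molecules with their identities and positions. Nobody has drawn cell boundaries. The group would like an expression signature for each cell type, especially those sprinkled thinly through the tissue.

A rushed answer could pass off lone genes as cell types. That is my risk if I grid at cell diameter and run independent component analysis. Nearly empty bins look pure, and one abundant gene can be very reproducible, so neither property would reassure me. I need markers to vary together, and the algorithm can handle mixed bins.

I expect about 40 µm to work, though that is untested for this panel. I'll try 10, 20, 30, 40, 60 and 90 µm, remove bins under five transcripts, run sctransform on all genes, and request 100 FastICA components. After making each component's most extreme weight positive, I'll keep those with kurtosis over 3.

The deciding measurement is how many genes per component reach |z| ≥ 3, where z = (loading − mean)/SD. I'll graph the shares having just one such gene and having three or fewer, then work safely above the width where they shoot up, while preserving the structures we need. Before sending anything, I want several sensible markers behind each scattered type.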